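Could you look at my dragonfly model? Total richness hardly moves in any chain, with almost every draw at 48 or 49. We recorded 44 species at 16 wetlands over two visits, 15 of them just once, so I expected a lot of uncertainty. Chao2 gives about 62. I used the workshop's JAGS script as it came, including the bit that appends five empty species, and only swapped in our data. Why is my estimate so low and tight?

Those five empty species are the cause. The model can only estimate up to the number of rows you supply, so 44 plus five caps richness at 49, and your draws are pressed against that ceiling.

1. Append about 150 empty species instead, giving 194 rows. Update any hard-coded loop limits and initial values to match.
2. Rerun three chains, monitoring total richness and the inclusion probability, usually called omega. Aim for R-hat below 1.05 and an effective sample size of at least 400, which may take a longer run.
3. Plot the richness draws. The upper tail should fade out well before 194, with omega clear of 1. If it doesn't, double the empty species.
4. If the tail keeps following the ceiling, your data can't set an upper limit, which is quite possible with 16 wetlands and two visits. Replace any very vague logit priors with an SD of about 1.5 (precision 0.44 in JAGS), try dbeta(0.001, 1) for omega, and use the regional dragonfly list to set a defensible maximum, reporting that assumption.

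Expect a higher estimate and a much wider interval. Chao2 estimates a lower bound, so a result above 62 would be no surprise. With data this sparse, though, the model often overshoots even when the chains agree, so read a large total as a sign of missed species rather than a reliable count.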